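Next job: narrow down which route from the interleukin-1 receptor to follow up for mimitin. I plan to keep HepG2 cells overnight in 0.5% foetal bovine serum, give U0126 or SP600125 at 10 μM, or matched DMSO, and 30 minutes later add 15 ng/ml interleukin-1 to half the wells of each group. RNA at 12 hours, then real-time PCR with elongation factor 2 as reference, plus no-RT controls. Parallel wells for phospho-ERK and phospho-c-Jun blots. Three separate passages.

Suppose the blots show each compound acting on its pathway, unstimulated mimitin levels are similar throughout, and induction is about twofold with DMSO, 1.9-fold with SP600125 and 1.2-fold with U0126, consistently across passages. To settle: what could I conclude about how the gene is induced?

The useful comparison is the increase above each group's own unstimulated level. Interleukin-1 adds 1.0 times baseline with DMSO, 0.9 with SP600125 and 0.2 with U0126. Blocking MEK therefore removes roughly 80% of the response, while blocking JNK removes roughly 10%, which is too little to distinguish from no effect by real-time PCR. The phospho-c-Jun blot makes that negative result informative, because the compound did reach its target. Similar unstimulated levels mean that the smaller ratio with U0126 comes from a smaller response and not from a raised starting point.

Could U0126 simply be making the cells too sick to respond, particularly in low serum? That would require substantial damage within about 12 hours, and 10 μM is an ordinary working concentration that HepG2 cells generally tolerate for that long. Growth may slow, but modest cell loss is corrected by normalising to elongation factor 2. The U0126-only wells also receive the same exposure, and their mimitin level is unchanged. That is not a viability measurement, but together with the dose, the short exposure and the agreement across passages, it leaves little reason to prefer general poisoning over the pathway inhibition visible on the blot. Toxicity does not change my reading.

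The remaining 1.2-fold induction could reflect incomplete inhibition, a small contribution from another route, or measurement scatter, and it is too small to build on. Since I am measuring accumulated RNA, the result applies to transcript abundance, whether that rises through transcription or stabilisation.

I could conclude that induction of mimitin mRNA by interleukin-1 in HepG2 cells depends largely on MEK–ERK signalling, with little or no requirement for JNK under these conditions. The MEK–ERK route is the one to follow up.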